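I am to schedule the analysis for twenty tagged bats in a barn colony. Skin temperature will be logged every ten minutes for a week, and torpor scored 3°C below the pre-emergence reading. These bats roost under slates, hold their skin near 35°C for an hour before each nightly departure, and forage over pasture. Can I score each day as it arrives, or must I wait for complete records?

Each animal supplies its own baseline, and a baseline that sinks along with the measurement conceals the change. At cool sites, bats can stay cold for days and still have cold skin on leaving, so the cutoff drops and torpor is missed. That would mean waiting to find warm readings across the whole record.

But this failure needs a cold reading at departure, and my bats provide a warm plateau every evening. The anchor is therefore what it claims to be. I'll score each day as it comes in, subtracting 3°C from the pre-emergence value and summing bouts of at least two consecutive readings below it.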